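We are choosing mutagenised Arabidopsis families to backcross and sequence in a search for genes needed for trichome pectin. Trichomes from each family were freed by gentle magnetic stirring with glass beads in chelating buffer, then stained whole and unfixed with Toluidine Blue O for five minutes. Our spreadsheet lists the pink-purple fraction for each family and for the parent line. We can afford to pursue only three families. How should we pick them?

The choice depends on what a coloured cell represents. To be counted, a trichome must contain acidic pectin and must have admitted enough dye to show it. Let p be the fraction with stainable pectin, and let u(t) be the share of those that have coloured by time t. The observed fraction is then f(t) = p × u(t).

You want to rank p, so u must be near one in every family. Vortexed trichomes approach that condition within five minutes, probably through injury, although this is unproven. Stirred trichomes mostly remain faint at that point and take about an hour. Your spreadsheet may therefore rank families by how easily their cells are damaged. Dividing by the parent's value does not help, because u need not be equal among families.

It follows that you should restain for long enough to remove the dependence on time.

1. Prepare fresh trichomes with one stirring speed and duration throughout, plus a vortexed control to verify the dye.
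2. Add 20 µL of 0.02% (w/v) aqueous dye to 20 µL of rinsed cells, giving 0.01%. Incubate in closed tubes in the dark at room temperature.
3. Plan on 60 minutes. As this figure is only qualitatively supported, first measure f at 5, 30, 60 and 120 minutes in the parent and several contrasting families, and use one time at which every curve is level.
4. Score aqueous mounts by brightfield, calling whole cells pink-purple (even or speckled), blue-green, mixed or faint/unstained, and ignoring attached debris.
5. Calculate f as pink-purple cells divided by all cells examined, and report the other classes likewise. Removing pale cells would discard the very phenotype you seek, and scoring broken ends would select for damage.
6. Extend the incubation for families that stay pale, and check them with Ruthenium Red, which is not noticeably affected by how cells are released.

Backcross and sequence up to three families whose deficit survives both checks.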